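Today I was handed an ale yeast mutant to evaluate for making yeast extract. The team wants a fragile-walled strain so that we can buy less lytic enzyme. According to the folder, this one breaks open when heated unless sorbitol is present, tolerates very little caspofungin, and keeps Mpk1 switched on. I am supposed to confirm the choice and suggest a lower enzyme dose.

I notice that nobody has actually digested these cells. Everything in the folder shows wall stress, which could also come from glycerol raising the internal pressure. In that case the yeast may have reinforced its wall, and we could need more enzyme.

So I will start with washed log-phase cells in water at an A600 around 0.7, add 150 µg/ml Zymolyase 20T, and plot absorbance relative to time zero against the parent. I need untreated suspensions too, or I might credit the enzyme for osmotic bursting.

I will also assay glycerol inside unstressed cells, normalize to density, and borrow an fps1Δ control. To establish cause, I need all copies of both GPD1 and GPD2 removed, followed by repeats of the heat, drug and Mpk1 tests.

I will call the wall defective only if digestion is fast, glycerol is normal and the deletions bring no relief. The opposite pattern implicates glycerol, while slow digestion alone might just be remodeling. I don't know how often brewing strains behave this way, so the dose recommendation waits for my curves.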